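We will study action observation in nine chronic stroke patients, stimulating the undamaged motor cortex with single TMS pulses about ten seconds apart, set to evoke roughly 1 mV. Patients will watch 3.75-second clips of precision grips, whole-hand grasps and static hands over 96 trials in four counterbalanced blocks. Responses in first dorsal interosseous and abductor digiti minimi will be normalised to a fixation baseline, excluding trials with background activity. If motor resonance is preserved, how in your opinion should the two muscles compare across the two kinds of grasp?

If motor resonance is preserved, each muscle should be facilitated according to its role in the observed grasp. First dorsal interosseous should respond more strongly than abductor digiti minimi during precision grips, relative to their baselines. Abductor digiti minimi should rise mainly during whole-hand grasps, when first dorsal interosseous may also be facilitated. Static hands should produce little change. The key test is the muscle-by-grasp interaction.

This follows from how the movements are made. A precision grip relies on the thumb and index finger, whereas a whole-hand grasp also recruits the little finger. The index finger takes part in both, so abductor digiti minimi will probably distinguish the grasps more clearly.

Could the pulses themselves shift excitability enough to distort this? Single pulses ten seconds apart are far sparser than the roughly 1 Hz trains used to depress excitability. Any slow drift would also be spread across conditions by counterbalancing, and would not favour one muscle for one particular grasp. The design is suitable for testing the predicted pattern.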